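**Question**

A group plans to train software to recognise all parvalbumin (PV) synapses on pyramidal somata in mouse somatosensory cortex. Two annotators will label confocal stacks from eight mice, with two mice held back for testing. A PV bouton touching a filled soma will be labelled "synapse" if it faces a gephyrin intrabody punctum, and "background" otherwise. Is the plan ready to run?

**Model answer**

The labels hang on a single all-or-nothing sign, and nothing independent examines the failures. Such rules misclassify whichever genuine cases lack the sign. In prion testing, demanding that a band shrink after protease treatment misses contamination dried on steel, which can survive at full size, possibly because attachment shields it.

Here the demanded sign is gephyrin. The software would learn to call some real synapses background, and the test mice would conceal this because their labels share the error.

The plan is therefore not ready. Gephyrin can be undetectable at about 20–35% of verified somatic inhibitory synapses. With a confocal intrabody, about 60% of apposed PV boutons can lack it, although some are bystanders. Those retained tend to be large. Findings differ between laboratories, so the group should check its own tissue.

Annotators should select PV-positive, VGAT-positive boutons without seeing gephyrin, and label a synapse wherever GABA-A receptor α1 lies between bouton and soma. They should set distance limits against shifted-channel controls and keep gephyrin as a separate attribute. Before training, they should verify some gephyrin-negative contacts by array tomography or serial electron microscopy.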